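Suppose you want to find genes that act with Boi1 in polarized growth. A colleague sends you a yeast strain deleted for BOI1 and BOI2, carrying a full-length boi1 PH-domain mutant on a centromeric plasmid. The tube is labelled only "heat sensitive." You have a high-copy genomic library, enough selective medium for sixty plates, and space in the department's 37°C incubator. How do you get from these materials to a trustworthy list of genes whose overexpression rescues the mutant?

Everything on your list will depend on the mutant being unable to grow without help, so establish that before you touch the library. The tempting move is to use the 37°C incubator. But full-length boi1 mutants can fail at 35°C and grow quite well at 37°C. You could get plates covered in colonies whose library plasmids do nothing.

Why would more heat help? The likely reason is that PI(4,5)P2 rises and supports the weakened PH domain. Extra Mss4, the kinase that makes this lipid, gives partial rescue, which fits the idea without proving it. The behaviour is documented in one strain background, so check your own.

Start by measuring the temperature on the shelves you will use. Spot serial dilutions of the mutant and its wild-type BOI1 parent at 26°C, 33°C, 35°C and 37°C, on your selection medium, and read them after two days. Choose a temperature where the parent thrives and the mutant fails. Expect that to be 35°C, and do not add a couple of degrees for safety.

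Next, leave the allele on its centromeric plasmid. Such alleles have been recovered on plasmids and not by integration, perhaps because expression is slightly higher. If you alter the construct at all, repeat the profile.

Then transform the library and select at the verified temperature. Put empty-vector transformants on the same shelf, because an incubator drifting upward can imitate suppression. Include high-copy CDC42 or CDC24 as a candidate positive control. MSS4 and RHO3 are less dependable, since their rescue is partial and varies with the allele. If the empty-vector cells grow, correct the conditions before picking anything.

Finally, recover each candidate plasmid, put it into fresh mutant cells, and retest beside empty vector. Sequence the inserts that rescue again, set aside BOI1 and BOI2 themselves, and subclone to find the responsible genes. Those make up your list.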